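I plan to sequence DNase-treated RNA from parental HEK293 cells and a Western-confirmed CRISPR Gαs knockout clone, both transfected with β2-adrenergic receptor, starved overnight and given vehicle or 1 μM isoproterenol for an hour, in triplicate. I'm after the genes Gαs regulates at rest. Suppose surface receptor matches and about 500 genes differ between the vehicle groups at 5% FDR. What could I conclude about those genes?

Imagine that the 500 genes are reported as Gαs targets, yet most stay unchanged when Gαs is restored. The Western was right, surface receptor matched and the triplicates agreed. The step those checks cannot see is the isolation of one cell from a heterogeneous, aneuploid HEK293 population. Every knockout replicate inherits that founder's copy numbers and epigenetic state, plus any changes acquired during expansion. The FDR therefore measures confidence that two lines differ, whatever the cause.

Off-target cutting could contribute, although a well-chosen guide makes it the smaller concern. Ordinary clonal variation is much more serious, because even unedited subclones can differ from their parent by hundreds of genes, enough to account for much of this list. The isoproterenol arm can confirm loss of signalling but cannot establish the cause of resting differences.

The supportable conclusion is that about 500 genes differ between this clone and its parent under these conditions. Some probably depend on Gαs, with known CREB targets the best candidates, but the design cannot identify which. Re-express Gαs near endogenous levels in the clone, alongside empty vector, and compare several independent knockouts made with different guides against control clones. Genes that change consistently and reverse on rescue can be called Gαs-dependent.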